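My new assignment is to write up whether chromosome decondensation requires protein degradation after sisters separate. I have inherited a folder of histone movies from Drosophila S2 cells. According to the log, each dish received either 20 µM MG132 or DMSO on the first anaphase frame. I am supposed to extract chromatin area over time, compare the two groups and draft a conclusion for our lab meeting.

A quick comparison would probably show similar curves and lead me to declare degradation unnecessary. But MG132 takes something like 30–60 minutes to work in S2 cells, so these would have decondensed before inhibition mattered. That dosing schedule suits human U2OS or RPE1 cells. These movies can't settle the question.

I need new recordings with the drug given in advance. I'll mark a large set of metaphases, without preferring imminent divisions, and photograph each once. Then I'll add 20 µM MG132, leave it on and revisit them about every five minutes for two hours or more. A DMSO dish will get the same handling.

I'll measure the cells that separate about 30–60 minutes after addition. Earlier ones will probably escape, and those left waiting will probably stay in metaphase. Because little evidence supports those boundaries, I'll check them by plotting fate against the delay between dosing and onset.

If the selected chromatids stay compact long after controls decondense, that supports a need for continued degradation, possibly just to switch off Cdk1.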